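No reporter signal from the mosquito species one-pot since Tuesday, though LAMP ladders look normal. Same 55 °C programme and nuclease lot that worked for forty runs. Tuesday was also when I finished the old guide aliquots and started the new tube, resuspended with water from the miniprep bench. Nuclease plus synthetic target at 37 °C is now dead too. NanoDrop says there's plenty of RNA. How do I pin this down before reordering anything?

My bet is that the new guide has been degraded by RNase A from the miniprep bench. NanoDrop won't show this, because fragments still absorb at 260 nm. Less likely are a wrongly ordered guide or a bad reporter aliquot.

1. Compare the old and new order sheets for spacer, scaffold and orientation, and recheck your dilution.
2. Run 100 to 200 ng of guide on a 10 to 15% TBE-urea gel with SYBR Gold, beside a similarly sized oligo. A smear or missing band means degradation.
3. Meanwhile, repeat the synthetic target test with fresh water and buffer, comparing the new guide with any proven guide and its target. Rinsing an old aliquot tube may recover enough. Signal from that control clears the nuclease and reporter.
4. If both fail, add DNase I to your DNA reporter in magnesium-containing buffer. No signal implicates the reporter or reader settings, while a strong signal means you should try a fresh nuclease aliquot.

If the guide is correct and intact, try refolding a portion by heating and slow cooling. If it is degraded, or still fails beside a working control, reorder just the guide. Resuspend it in unopened nuclease-free water away from the miniprep bench and store single-use aliquots at −80 °C. Discard anything else made with the suspect water.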